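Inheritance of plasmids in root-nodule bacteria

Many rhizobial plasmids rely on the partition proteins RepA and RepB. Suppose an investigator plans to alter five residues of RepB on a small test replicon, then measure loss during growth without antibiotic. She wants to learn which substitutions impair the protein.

Test each allele twice, once at its own locus and once with the partition proteins supplied from another plasmid to a replicon whose only partition element is the centromere. In E. coli mini-F, separate supply at tenfold native levels makes poor ATPase stimulators raise loss hundreds of times, although they look nearly normal in place. Whether RepB behaves likewise is unsettled, so mild native-locus loss leaves its function unresolved. Look for fully stable wild type and better separation of a known weak allele. Failing either, measure protein and try adjusting expression. Once both hold, rank the five by separate supply and judge natural stability in place.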